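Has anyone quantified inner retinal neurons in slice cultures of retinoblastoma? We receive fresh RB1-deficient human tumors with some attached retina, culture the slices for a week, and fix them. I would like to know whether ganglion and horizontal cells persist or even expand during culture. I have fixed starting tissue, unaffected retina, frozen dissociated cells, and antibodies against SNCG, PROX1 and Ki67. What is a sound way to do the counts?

Most people would pair each neuronal marker with Ki67, but human tumor cone precursors can themselves express SNCG and PROX1. Tumor growth can then look like neuronal expansion even as neurons become scarcer. Adding GAP43, ELAVL3 or ONECUT1/2 is unreliable because those cells can transcribe them too, and outlining tumor on another section cannot tell you what a particular cell is. You need a cone marker in the very cell you are counting.

First, build two panels, each containing a nuclear dye, Ki67 and a cone marker. Add SNCG or RBPMS to one, and PROX1 or LHX1 to the other.

Next, test the cone marker on unaffected retina. RXRγ is a reasonable start, but some normal ganglion cells carry it. If you would lose those, switch to CRX or OTX2 after checking that it stains your tumors.

Follow each cell through a confocal stack so that a neighbor's cytoplasm is not credited to it. Cells with the neuronal marker and no cone marker are candidate neurons. Cells with both go into a separate cone-like tally. Record Ki67 for each group.

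For each antibody, in tumor and unaffected tissue, calculate contamination = double-positive cells / all neuronal-marker-positive cells, and prefer antibodies that score low. Then calculate cycling fraction = Ki67-positive candidates / all candidates. Give numbers per slice as well, since a growing tumor lowers percentages without any neuron dying.

Where layers survive, note position. Ganglion cells belong mostly on the basal side, so apical ones are suspect. Follow up cycling candidates with a VSX2 panel, as dividing progenitors can express PROX1.

Finally, run single-cell RNA sequencing on your frozen cells if feasible. Remove doublets, name clusters using many genes, and investigate disagreements by looking for SNCG and PROX1 among proliferating cones.

The staining evidence comes from organoids, with support from patient tumor transcripts, and this procedure is unbenchmarked. Your contamination values will show how much it matters in slices. Do not carry the explanation over to mouse retinoblastoma, where interneurons really can divide.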